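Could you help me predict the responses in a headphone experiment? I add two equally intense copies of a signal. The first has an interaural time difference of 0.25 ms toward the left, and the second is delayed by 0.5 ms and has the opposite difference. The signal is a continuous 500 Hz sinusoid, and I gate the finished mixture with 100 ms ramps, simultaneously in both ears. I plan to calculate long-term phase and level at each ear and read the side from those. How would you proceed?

Your calculation suits this stimulus. Long-term values near 500 Hz can mislead when the overlapping sounds are broadband noises. Their level differences can alternate across frequency and give little net pull, while cochlear filtering produces envelope fluctuations whose rises tend to carry the leading sound's timing. Listeners then choose the lead even when this frequency region favors the lag.

You have a single sinusoid, gated after mixing. It has one level difference and no ongoing envelope fluctuations, and neither copy is heard starting first. Each ear simply receives a tone, so go ahead as planned.

1. Set the frequency f to 500 Hz, the delay D to 0.0005 s, and the interaural time difference T to 0.00025 s.

2. Calculate the left ear's gain as 2|cos(πf(D+T))|, which is about 0.77. Calculate the right ear's gain as 2|cos(πf(D−T))|, which is about 1.85.

3. Convert the ratio to decibels using 20 log10(right/left). The right ear is stronger by nearly 8 dB.

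4. Check the phase. The two copies have the same mean arrival time in each ear, and both cosines are positive before you take their absolute values. The summed tones are therefore in phase. Repeat this check whenever you change the frequency or delay, because opposite signs would put the ears half a cycle apart.

5. Measure both earphones on a coupler to confirm that they deliver the intended levels and phases.

6. Predict an image displaced toward the right, the side of the delayed copy. Timing points to the center, and level supplies the displacement.

7. Collect judgments with this arrangement and its mirror image in random order, so that you can separate a stimulus effect from a preference for one response. If you need the size of the displacement, have each listener match it with an adjustable reference sound.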